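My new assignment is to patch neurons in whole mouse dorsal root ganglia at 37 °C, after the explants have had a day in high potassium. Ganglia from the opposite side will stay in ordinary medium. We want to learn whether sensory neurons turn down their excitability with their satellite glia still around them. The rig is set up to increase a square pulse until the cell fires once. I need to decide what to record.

That first spike may tell me too little. Small mouse sensory neurons in culture, recorded at room temperature after a day in 30 mM KCl, need more ramp current and fire less to strong steps, yet their step rheobase seldom changes clearly. Ramps have not been shown to have that advantage in warm, intact tissue, so I need to find out with paired ganglia.

I will hold each cell at −60 mV and deliver both ramps and steps lasting 1 s. Increments of 10 pA up to 1 nA are my starting point, provided that range fires the controls. Then I will count spikes at one, two, three and four times the cell's step rheobase.

It will be tempting to blame a ramp failure on a poor recording. If the cell still spikes to a step, it counts. I will tally those cells, enter them at my current ceiling, and rerun the comparison without them to see how much depends on that assigned value.

The first preparations get everything. I will cut back to steps only if step rheobase itself distinguishes the treated side from the control side.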